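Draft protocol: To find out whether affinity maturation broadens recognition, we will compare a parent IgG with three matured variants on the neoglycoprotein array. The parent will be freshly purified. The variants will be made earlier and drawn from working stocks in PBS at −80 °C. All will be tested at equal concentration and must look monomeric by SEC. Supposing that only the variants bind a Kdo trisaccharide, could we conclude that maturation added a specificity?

Comments: The groups differ in handling as well as in the property under study. Handling that injures a protein can give it new binding, probably by way of aggregation or partial unfolding, and that gain gets credited to the intended variable. Only the variants will have been frozen, so the bias favors your hypothesis. The Kdo trisaccharide also happens to be a spot that freeze-damaged IgG binds.

The conclusion would not follow. Freezing without a stabilizer can give IgG false signals that appear selective, and a monomer peak does not exclude this. Revise as follows.

1. Purify all four alike, measure concentrations and profile a portion of each unfrozen.
2. Add one volume of 1 M trehalose to four of antibody before any freezing, or use 1% BSA. Do not count on rescuing previously frozen stocks.
3. Give all four one thaw, alongside an identically treated antibody against a known protein.
4. Inspect dinitrophenylated BSA and the other artifact-prone spots. Accept Kdo binding only if unfrozen variants show it, the control lacks it, and an independent assay agrees.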